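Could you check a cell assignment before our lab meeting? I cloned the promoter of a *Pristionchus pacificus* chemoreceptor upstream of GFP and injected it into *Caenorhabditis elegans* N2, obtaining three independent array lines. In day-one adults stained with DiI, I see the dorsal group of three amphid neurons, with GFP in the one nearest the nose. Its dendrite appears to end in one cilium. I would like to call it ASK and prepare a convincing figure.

ASK is the right reading. Position becomes misleading when the stained animal is *P. pacificus* itself. There the putative ADF takes up DiI and ASI does not, so the front cell of the trio is probably ADF, and the row needs anchoring on ADL's axon. Your promoter comes from that species, but the neurons taking up the dye belong to adult N2 worms. The ordinary ASK, ADL, ASI order therefore holds.

Prepare the figure in the usual way.

1. Pick well-fed transgenic adults from each line and stain them with your existing DiI protocol. Let them crawl on a seeded plate to clear excess dye.
2. Include unstained transgenic animals and stained nontransgenic animals, so you can check for bleed-through in both directions.
3. Immobilize the worms on agarose pads and choose those lying on their sides. Acquire the green and red channels sequentially, covering the head from the nose to behind the posterior pharyngeal bulb.
4. Label the dorsal cells ASK, ADL and ASI from front to back.
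5. Verify in single optical sections that GFP and DiI share the anterior cell body. The single cilium you saw is consistent with ASK.
6. Score both sides in several animals from every line. Arrays are mosaic, so an occasional missing signal is expected. Note any other green cells as well.
7. Show each channel and the merge, with a scale bar and the body axes marked.

You can then state that the *P. pacificus* promoter drives expression in *C. elegans* ASK. No additional mapping is required for that claim. Keep the host species in the caption, because a promoter need not be active in the same neuron in its native animal.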